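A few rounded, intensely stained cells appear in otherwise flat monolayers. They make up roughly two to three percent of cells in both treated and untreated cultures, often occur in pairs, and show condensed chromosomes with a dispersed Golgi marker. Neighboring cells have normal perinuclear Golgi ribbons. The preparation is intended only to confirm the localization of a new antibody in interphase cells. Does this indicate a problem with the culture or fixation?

No, these are almost certainly normal mitotic cells. Dividing cells round up, condense their chromosomes and disperse their Golgi, and they look brighter because they are thicker. The pairs are daughters finishing division. Two to three percent is an ordinary mitotic fraction for a growing culture, and the intact ribbons in neighboring cells indicate that fixation worked well.

Exclude the rounded cells and assess the antibody in flat interphase cells, ideally alongside your Golgi marker and a secondary-only control. Set the exposure on those flat cells, since automatic exposure on a bright mitotic cell can make the rest look dim. There is no need to change the culture or repeat the preparation.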